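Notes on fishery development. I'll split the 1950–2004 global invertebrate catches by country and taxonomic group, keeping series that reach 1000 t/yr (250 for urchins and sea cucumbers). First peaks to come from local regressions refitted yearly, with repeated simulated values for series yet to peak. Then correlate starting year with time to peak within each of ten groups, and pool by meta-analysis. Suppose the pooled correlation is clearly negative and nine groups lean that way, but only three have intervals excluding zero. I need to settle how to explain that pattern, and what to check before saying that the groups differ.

Nine of ten estimates share a sign, which says more than the count of intervals excluding zero. With, say, 20 series in a group, a correlation of −0.3 has a 95% interval of roughly −0.65 to +0.15. A common, moderate relationship could easily give only three significant results.

Could the catch minimum be responsible? It could omit recent, slow-growing fisheries that had not reached it by 2004, pushing correlations negative, so the pooled claim should be worded for fisheries that reached this size. To change the comparison among groups, though, it would have to remove those fisheries very unevenly. The cutoffs are modest for commercial fisheries and already lowered for the two small-volume groups, and sampling error alone predicts the split I have. I don't need the cutoff to explain it.

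Before saying that groups differ, I'll plot the Fisher-transformed correlations with their intervals and sample sizes, carrying through the variation from simulated peaks, and see whether the three are simply the best sampled. Then I'll calculate Cochran's Q and the between-group variance with its interval, remembering that ten groups give limited power. Any claim about two particular groups needs a direct contrast.

Unless that shows heterogeneity, I'll write that, among the fisheries analysed, later starters tended to peak sooner, with a broadly consistent direction across groups and most individual estimates too imprecise to stand alone.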